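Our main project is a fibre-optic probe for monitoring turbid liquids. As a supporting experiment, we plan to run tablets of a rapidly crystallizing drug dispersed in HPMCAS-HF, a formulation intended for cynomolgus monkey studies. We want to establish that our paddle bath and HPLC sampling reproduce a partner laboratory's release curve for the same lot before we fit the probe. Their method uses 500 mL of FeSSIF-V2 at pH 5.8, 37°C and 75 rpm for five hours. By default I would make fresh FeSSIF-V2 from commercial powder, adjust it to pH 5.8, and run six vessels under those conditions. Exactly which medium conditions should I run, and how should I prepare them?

What I need from this run is evidence that our bath and sampling give the partner's curve for the same lot. The first thing that bothers me is the polymer. HPMCAS-HF dissolves at around pH 6.5 and above, so at 5.8 release may be slow and incomplete, and the medium may represent monkey intestine poorly. That would matter if I were predicting exposure. Here, raising the pH would simply remove my basis for comparison.

Could I match their curve and still be misled? A low, flat profile would be a weak test of hydrodynamics. But I can see the shape of their curve already, and my claim is only that we reproduce this method. It doesn't need to validate the probe or qualify the bath for every formulation.

A false mismatch seems more plausible. Polymer ionisation is sensitive to pH, and a rapidly crystallising drug responds to the solubilising capacity of the bile salt and lipid colloids. Using the same defined medium, with its full maleate buffer and a measured pH, deals with most of that, and commercial powder limits variation in the lipids. Crystallisation after sampling could also lower my HPLC values, but sample handling is part of the method I am reproducing, so I would follow their separation and dilution steps anyway. Six vessels will show the scatter from nucleation.

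None of this gives me a reason to alter the medium or add a second condition. I will make fresh FeSSIF-V2 by preparing the maleate and sodium chloride buffer to the supplier's recipe, adjusting it to pH 5.8, dissolving the powder, allowing the specified equilibration time and confirming the pH. Then I will run six vessels of 500 mL at 37°C and 75 rpm for five hours. The risk that this default misleads me about agreement between the laboratories is small.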